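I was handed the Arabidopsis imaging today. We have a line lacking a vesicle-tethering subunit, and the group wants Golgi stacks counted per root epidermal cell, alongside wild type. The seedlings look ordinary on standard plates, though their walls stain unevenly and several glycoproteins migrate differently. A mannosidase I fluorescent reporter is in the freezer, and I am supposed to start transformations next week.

What keeps that reporter in the Golgi? It comes from a glycan-processing enzyme, and its position probably depends on recycling that this mutant may lack. I could lose spots without losing stacks. An enzyme fusion might also burden glycosylation further, and healthy seedlings don't exclude that.

Yeast ecm9Δ is my warning. It grows normally, yet Anp1 and Mnn9 resist tagging and run low in its Golgi, so the already taggable Yol107w is the better start. That is one yeast deletion, so I need to test the idea in plants.

I'll exclude glycosylation enzymes and their sugar transporters, then look for an unrelated Golgi membrane marker, ideally one already expressed in this line. I'll transform both genotypes together with a known tolerated construct as a control. If only my candidate fails, only in the mutant, I'll drop it.

The mannosidase can confirm localization in wild type. In both genotypes, I'll compare against a later compartment marker and measure total and punctate signal before counting. Any difference must disappear on complementation.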